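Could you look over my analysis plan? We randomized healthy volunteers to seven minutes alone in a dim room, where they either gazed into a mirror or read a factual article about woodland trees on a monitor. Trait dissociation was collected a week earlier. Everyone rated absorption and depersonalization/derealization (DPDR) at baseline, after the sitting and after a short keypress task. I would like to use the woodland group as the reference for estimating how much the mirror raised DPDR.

Go ahead with that comparison. A reference group can mask an induction when its members passively watch nature footage alone in dim light, which itself raises DPDR in average and high dissociators. Your woodland group was reading, so that concern does not apply.

Fit condition × time × trait to DPDR with a random intercept per volunteer. Report the mirror-minus-reading difference in change with its confidence interval, alongside each group's own change across trait levels, as usual. Analyze absorption separately, since it may rise in both groups.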